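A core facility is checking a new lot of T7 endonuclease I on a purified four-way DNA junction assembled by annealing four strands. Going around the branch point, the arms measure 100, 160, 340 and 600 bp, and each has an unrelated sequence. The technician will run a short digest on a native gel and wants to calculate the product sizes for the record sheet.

The natural first move is to assume cuts in two opposing strands and add neighbouring arm lengths. Here that is correct. It can fail for junctions made by hyperactive TelA at inverted repeats, where single arms can dominate even after mild digestion and even with an asymmetric centre. This junction has four unrelated arms, so the ordinary derivation applies.

Call the arms p, q, r and s in order. Each strand runs from one arm into the next. Cutting two opposite strands at the branch point leaves the other two intact, and each intact strand holds two adjacent arms together as a nicked duplex.

One choice of strands gives p + q = 260 bp and r + s = 940 bp. The other gives q + r = 500 bp and s + p = 700 bp. Each pair totals 1,200 bp, accounting for the whole junction.

Enter those four sizes, allowing that the two pairs may differ in abundance. Run the digest beside a ladder and untreated junction, and read it as usual.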